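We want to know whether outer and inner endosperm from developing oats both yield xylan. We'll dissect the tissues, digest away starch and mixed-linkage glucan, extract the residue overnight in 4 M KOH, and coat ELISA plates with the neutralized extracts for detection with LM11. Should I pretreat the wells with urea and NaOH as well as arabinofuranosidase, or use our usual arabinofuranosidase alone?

**Best answer:** Starch swamping the extract is the obvious concern with endosperm, but your digestion deals with that.

A subtler issue is that you're comparing tissues through a single binding site, and a tissue in which that site is obstructed will seem short of the target. In sections of differentiated oat, the layers just under the aleurone barely bind LM11 even after arabinofuranosidase, although they label strongly after NaOH. Acetyl esters are probably responsible, though alkali also breaks ferulate links and loosens the wall.

All of those explanations need esters or an assembled wall to survive until the antibody arrives. After a night in 4 M KOH, the esters are hydrolyzed and the xylan you collect is in solution. A milder soak would have nothing further to undo.

Use arabinofuranosidase alone, since arabinose side chains do survive extraction. Then wash, block and apply LM11 as usual.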